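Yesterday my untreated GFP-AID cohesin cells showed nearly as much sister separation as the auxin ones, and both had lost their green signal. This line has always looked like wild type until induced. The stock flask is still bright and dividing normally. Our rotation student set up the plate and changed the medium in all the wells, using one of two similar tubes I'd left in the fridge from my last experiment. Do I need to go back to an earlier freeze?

No, keep your current stock. Most likely the tube used for the medium change contained auxin, so every well was induced. Losing both GFP and cohesion is just what induction should do, and the bright, dividing flask argues strongly against a problem with the line.

Ask the student which tube they used and whether the same tip went between wells, since carryover is the next possibility. It's an easy slip with two similar tubes. Set both aside for testing and make fresh medium.

Then plate cells from the flask into four wells, giving them fresh medium, fresh medium with your usual auxin dose, or medium prepared from each old tube as it was yesterday. Check GFP after two to three hours, or your normal depletion time. If an old tube turns the cells dark while the fresh control stays bright, you have your answer without doing spreads. If only the deliberate auxin well goes dark, carryover or a dosing slip is more likely. Only if cells fade in fresh medium would I look further, checking the plating conditions and comparing an earlier vial.

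Discard yesterday's comparison, since it has no trustworthy untreated control, and repeat from the flask. Change the control wells first with fresh tips, and keep auxin in a clearly labelled, foil-wrapped tube away from plain medium.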